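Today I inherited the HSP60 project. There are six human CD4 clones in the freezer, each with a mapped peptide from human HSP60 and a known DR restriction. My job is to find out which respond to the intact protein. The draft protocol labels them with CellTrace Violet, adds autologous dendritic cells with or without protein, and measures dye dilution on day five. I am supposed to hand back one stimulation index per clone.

What would that index divide by? It uses proliferation on dendritic cells that make HSP60 themselves. If they already present a clone's epitope, it could divide well in both conditions, and I would report a true responder as negative.

So I chiefly need to know whether division without added protein depends on DR. I'll put blocking antibody and isotype on parallel unloaded wells at 10 µg/mL, and do the same for loaded wells. I'll also save monocytes from that blood draw, because a weaker presenter may still need the protein I supply. Clone-only wells will reveal leftover proliferation from expansion, while peptide and an irrelevant clone will provide positive and negative references.

Using percent divided, I'll report loaded minus unloaded alongside unloaded isotype minus unloaded blockade, with cutoffs from replicates and the irrelevant clone. A clone with strong, blockable background stays in, and its loading response gets judged on monocytes.

I don't know whether any HSP60 clone behaves this way. If one does, I'll write "DR-dependent, peptide unidentified" until I have tested presenters with HSP60 knocked down.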